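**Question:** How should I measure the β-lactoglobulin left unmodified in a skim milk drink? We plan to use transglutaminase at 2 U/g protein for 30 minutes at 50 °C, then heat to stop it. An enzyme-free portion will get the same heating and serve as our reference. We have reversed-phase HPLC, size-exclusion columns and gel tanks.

**Best answer:** Heat damage is the obvious concern, but your matched reference accounts for it.

The harder problem is counting one molecule in a mixture of unidentified ones. A separation lumps together everything that moves alike, inflating whichever component you came to measure. In DNA labelling, for instance, impurities in a fluorescent nucleotide can migrate with the DNA and be scored as incorporated label.

Your extra material is cross-linked protein, and it could make consumed β-lactoglobulin look preserved. Reversed-phase whey peaks can rise in treated milk even as monomers fall, probably because those products emerge at the same time. Full-sized peaks alone prove nothing about survival.

Use non-reducing SDS-PAGE on a 4–20% gradient, with milk protein standards and doses of 0, 1, 2 and 3 U/g. Get your percentage from calibrated densitometry of the monomer band against the heated reference. Skip size exclusion, where casein monomers overlap the whey proteins.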